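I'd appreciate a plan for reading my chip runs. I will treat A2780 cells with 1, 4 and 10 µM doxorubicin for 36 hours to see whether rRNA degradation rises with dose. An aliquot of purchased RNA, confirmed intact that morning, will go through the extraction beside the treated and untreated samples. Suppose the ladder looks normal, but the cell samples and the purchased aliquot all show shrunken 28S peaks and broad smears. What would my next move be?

You would troubleshoot RNA handling in the ordinary way. Smearing counts as a doxorubicin response when it increases with exposure while controls stay intact, and in A2780 cells Mycoplasma can change that response into a few sharp bands. Here, though, the purchased RNA would have gone in intact and come out degraded without ever being in your cultures. That places a fault at the bench, and the normal ladder points towards extraction or sample preparation.

First, set the run aside. Do not score it or try to subtract the purchased RNA's smear, because handling damage need not be equal between tubes.

Second, locate the fault. Split a fresh aliquot of the purchased RNA, keep half on ice and put half through the extraction. Prepare both for the chip and run them together. If only the extracted half smears, look at the extraction reagents, columns and elution water. If both smear, look at what they shared, including storage, tubes, pipettes and the heating step.

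Third, remove likely sources of RNase. Clean the bench and pipettes, open new RNase-free water, tubes and filter tips, and replace suspect solutions. Change gloves often, keep purified RNA cold and avoid repeated thawing.

Fourth, put another intact aliquot through the whole corrected procedure. It should emerge with sharp 28S and 18S peaks and a baseline like that of the unprocessed material. Keep working on the procedure until it does, before spending more cells.

Fifth, prepare new samples, since rerunning damaged RNA will not restore it. Repeat the three doses for 36 hours, lyse promptly, and process untreated cells and purchased RNA alongside as before.

If the purchased RNA smears again, return to the second step. If it, the ladder and the untreated samples are all intact, accept the handling as fixed and go on to compare the doses.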